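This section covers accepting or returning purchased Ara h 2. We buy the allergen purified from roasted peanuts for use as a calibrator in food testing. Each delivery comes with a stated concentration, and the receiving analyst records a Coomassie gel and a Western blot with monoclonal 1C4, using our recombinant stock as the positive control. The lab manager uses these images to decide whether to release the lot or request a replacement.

1. Check that the blotted sample was reduced before rejecting any lot. Unreduced natural Ara h 2 can give no 1C4 signal while the recombinant stock reacts normally, so an authentic delivery can appear to fail a valid test.
2. If reductant was omitted or unrecorded, repeat with 75 mM DTT in the final SDS sample mixture, heating at 95 °C for 10 minutes. Do not waive this to preserve disulfides or because 1C4 works in ELISA, as neither predicts its behavior on a membrane.
3. Load 2 µg per lane and stain a duplicate gel. This distinguishes missing protein from missing recognition.
4. Pass the identity check when the reduced lot shows two isoform bands at about 16–18 kDa. An earlier unreduced blank does not count against it.
5. If stained bands still fail to react, try a polyclonal reagent before requesting replacement. It recognizes several epitopes and depends less on preparation.
6. Verify concentration separately, because 1C4 intensity cannot compare natural and recombinant amounts.
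7. Test both buffer conditions whenever the antibody or source changes. The evidence behind this rule is qualitative and limited to this pairing.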